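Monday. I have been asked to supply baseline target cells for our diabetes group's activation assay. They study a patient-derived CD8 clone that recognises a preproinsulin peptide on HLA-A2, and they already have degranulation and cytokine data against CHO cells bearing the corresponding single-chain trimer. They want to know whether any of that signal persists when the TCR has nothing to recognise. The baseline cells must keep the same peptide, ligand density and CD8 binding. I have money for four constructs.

I need complete silence, because a T cell can still respond to a badly weakened ligand. That makes the familiar K66A a poor bet. Its reputation comes from other peptides and receptors, and it can leave residual recognition. It can also reduce surface expression, possibly by loosening peptide binding, and the tether is no guarantee against that.

My lead will be V152E in the α2 helix, numbered from the mature heavy chain, since it can silence unrelated TCRs. Support is limited to a few specificities in CHO cells, so I must validate it here.

1. I will make V152E and two other helix substitutions in the preproinsulin trimer. An irrelevant peptide would give me no recognition to lose.
2. I will transfect them transiently into CHO cells, include wild-type and untransfected controls, and stain for surface HLA-A2.
3. After about three hours of coculture, I will measure CD107a, IFN-γ and TNF. A mutant passes only if every readout reaches the untransfected background.
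4. I will retest the winner in stable clones sorted for high expression matched to wild type, so that scarcity cannot explain silence. Any staining with a TCR-like antibody will include an irrelevant-peptide trimer, because these antibodies can cross-react at high density.
5. My fourth construct will carry the winning mutation in a nonstimulatory trimer. Coexpressed with a little wild-type agonist, it should boost the response if CD8 function is intact.

D227K/T228A is no fallback. It removes the CD8 binding they need, and its activity returns when nonstimulatory HLA-A2 on the same cell supplies that binding.

At handover I will explain that I measured activation rather than binding, and that residue 152 borders the groove and could alter the peptide's conformation. I will also warn them that V152E complexes can still enhance responses to agonist on the same cell.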